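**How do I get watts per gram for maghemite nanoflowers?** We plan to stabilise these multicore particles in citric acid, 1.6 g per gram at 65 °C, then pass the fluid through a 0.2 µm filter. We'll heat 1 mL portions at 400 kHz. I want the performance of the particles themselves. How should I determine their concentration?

**Best answer.** You need the amount of one ingredient in a mixture, and methods that collect everything will exaggerate it. Seaweed chemists who weigh a calcium precipitate as "alginate" can badly overstate their yield, because other polysaccharides come down too.

Calcination or an iron assay is your equivalent. With small single cores, warm citric acid often leaves half the iron as complexes and ultrasmall debris that scarcely heat. These would pass your filter. Nanoflowers may suffer likewise, and would then seem weaker than they are.

Get the concentration magnetically. Measure a frozen, known volume up to 5 T, subtract water and holder, and take the high-field line's zero-field intercept, m₀. Use c = m₀/(σ × volume), where σ is the specific magnetization of matching bare particles. Then compare 0.70c with total iron to see how much is inactive.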